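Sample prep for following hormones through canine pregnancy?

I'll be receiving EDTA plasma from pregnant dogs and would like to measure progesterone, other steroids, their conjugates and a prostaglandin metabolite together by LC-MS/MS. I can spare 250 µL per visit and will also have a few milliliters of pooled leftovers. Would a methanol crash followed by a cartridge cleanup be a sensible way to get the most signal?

I would start with a proteinase K digestion ahead of the crash. In spiked, charcoal-stripped plasma, it recovers more than direct precipitation, whereas phosphoric acid pretreatment recovers less. Its benefit for endogenous hormones in pregnancy plasma is unsettled, so put your pool to use.

Take six 250 µL aliquots with internal standards. Give all six 5 µL of 0.25 M calcium chloride. Give three 5 µL proteinase K (20 mg/mL) and the others 5 µL water, then shake them all for 15 minutes at 37 °C.

Precipitate each with 125 µL of 0.1 M zinc sulfate plus 250 µL cold methanol and spin. Dilute 375 µL supernatant with 225 µL water, since polar analytes are retained less well in excess methanol. Apply to conditioned HLB, rinse with water and then 5% acetonitrile, and elute with acetonitrile. Dry and redissolve for injection.

Compare raw peak areas, because internal-standard ratios can conceal an improvement. If the enzyme helps in your dogs, its three aliquots will give larger peaks. On that result, digest every study sample, without phosphoric acid.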